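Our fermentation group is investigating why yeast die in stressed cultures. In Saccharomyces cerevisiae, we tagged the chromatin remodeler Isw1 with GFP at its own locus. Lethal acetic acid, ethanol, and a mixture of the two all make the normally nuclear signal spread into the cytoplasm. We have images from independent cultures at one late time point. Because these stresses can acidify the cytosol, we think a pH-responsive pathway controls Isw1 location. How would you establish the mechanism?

Begin by finding out, for each stress, whether Isw1 is being singled out. Dying cells can lose nuclear proteins nonspecifically, and that can be just as reproducible as regulated export. Even preventing the shift by stabilizing pH would be ambiguous if it also kept the yeast alive.

1. Tag Isw2 identically in the same strain background. It is a nuclear paralog of similar size. If it is likely to share the pH regulation, take an unrelated soluble nuclear protein instead. A histone is unsuitable because it can remain after the nuclear barrier fails.

2. Image both strains in acid, ethanol and the mixture, matching growth phase and timing and starting well before membranes rupture. This step matters most, because selectivity in acid tells you nothing certain about ethanol.

3. Subtract background, using untagged cells under the same stress to account for autofluorescence. Compute C/(C+N), with C the summed cytoplasmic intensity and N the summed nuclear intensity. Weigh changes against differences among untreated cultures, then confirm by fractionating the native proteins.

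4. Classify the stresses individually. Movement of Isw1 alone is selective relative to Isw2. Movement of both is not specific to Isw1, and that condition should not count as support for an Isw1-specific pathway. Two proteins give only a narrow view, so check an inert nuclear reporter before blaming a leaky envelope.

5. Pursue the mechanism where release is selective. Use the single-agent results to see which ingredient suffices, then test your pH hypothesis with inhibitors and mutants.

6. Examine survival separately. Delete ISW1, challenge the cells with every stress, and add back a cytoplasm-restricted variant. Even protein that escapes nonspecifically may influence death.

Until the paired imaging is done, describe Isw1 as redistributing during lethal stress, with specificity still untested.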